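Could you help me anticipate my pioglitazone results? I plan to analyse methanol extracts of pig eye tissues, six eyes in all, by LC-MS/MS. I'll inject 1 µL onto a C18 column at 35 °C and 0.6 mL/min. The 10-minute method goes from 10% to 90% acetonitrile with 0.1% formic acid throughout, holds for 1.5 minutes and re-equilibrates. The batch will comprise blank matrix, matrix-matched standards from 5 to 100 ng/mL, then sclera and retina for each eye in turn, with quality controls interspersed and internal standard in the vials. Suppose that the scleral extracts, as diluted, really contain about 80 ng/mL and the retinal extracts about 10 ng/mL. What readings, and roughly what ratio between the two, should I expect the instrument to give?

You should expect about 80 ng/mL for sclera and 10 ng/mL for retina, a ratio near 8:1. Both lie within your calibration range, and the matrix-matched standards and internal standard should largely compensate for ion suppression and injection variation.

The run order does raise the question of carryover. Every retinal sample follows a more concentrated scleral one, so any pioglitazone left in the needle, valve or column would consistently raise the retinal reading and compress the ratio. The internal standard would not correct that.

However, the step down is only eightfold. Carryover on a maintained system with a needle wash is typically around 0.1% or less, as a rough figure. That would add 0.08 ng/mL to a 10 ng/mL sample, an error below 1%. Even a poor 1% carryover would give 10.8 ng/mL and a ratio of about 7.4, comparable to ordinary assay scatter. To raise the retinal result by 20%, you would need 2.5% carryover, and nothing here suggests that. Each scleral injection loads only 80 pg, pioglitazone elutes readily in acidified acetonitrile, and the hold at 90% washes the column with about 0.9 mL every run. Carryover becomes important when a sample follows one hundreds or thousands of times more concentrated, whereas your whole calibration range spans only twentyfold.

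The straightforward prediction therefore holds. Allowing roughly 5 to 10% analytical variation, most scleral readings should fall around 72 to 88 ng/mL and most retinal readings around 9 to 11 ng/mL. Individual pairs of extracts should give ratios of roughly 7 to 9, with the mean across six eyes close to 8.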